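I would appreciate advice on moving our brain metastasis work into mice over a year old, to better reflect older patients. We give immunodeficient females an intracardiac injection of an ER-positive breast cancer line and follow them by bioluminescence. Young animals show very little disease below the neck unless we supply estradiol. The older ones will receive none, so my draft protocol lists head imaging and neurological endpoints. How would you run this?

Rewrite the protocol around disease throughout the body. A line's need for estradiol depends partly on its host, and old mice can develop extracranial as well as brain metastases without it. Removing their ovaries is unlikely to prevent this. Quantify head and body separately at every session, and add stopping rules for systemic burden, weight loss and impaired mobility. Assume that most animals could develop body tumors, some reaching an endpoint before their brain lesions mature. Few lines have been characterized this way, so take your planning rates from a small aged pilot.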